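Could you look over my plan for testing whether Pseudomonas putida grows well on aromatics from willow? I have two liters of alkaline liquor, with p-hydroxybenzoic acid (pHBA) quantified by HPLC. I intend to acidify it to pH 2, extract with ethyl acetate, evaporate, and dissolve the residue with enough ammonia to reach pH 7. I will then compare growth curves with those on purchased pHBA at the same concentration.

A quick comparison could blame willow for inhibition introduced by your workup. Other acids apparently accompany pHBA at pH 2, and neutralizing everything can take around four ammonium ions per pHBA, outweighing any extra aromatic food.

Extract near pH 5.5 instead, back-extract the ethyl acetate repeatedly with plain water, then concentrate and neutralize that water. Divide moles of ammonium by moles of pHBA, and repurify or dilute if the answer is well above one. The evidence is thin and comes from poplar, so check your recovery and find your organism's tolerance with an ammonium salt series.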